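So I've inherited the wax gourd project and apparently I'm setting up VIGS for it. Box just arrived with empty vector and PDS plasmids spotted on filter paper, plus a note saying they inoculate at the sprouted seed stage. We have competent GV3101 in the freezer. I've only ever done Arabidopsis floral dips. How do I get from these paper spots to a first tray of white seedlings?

Allow about five weeks. First ask the sender for maps, antibiotics and whether the vector needs a partner plasmid.

1. Elute each spot in 30 µl TE, transform E. coli, miniprep and verify.
2. Transform GV3101 and grow for two to three days at 28°C with rifampicin, gentamicin and the plasmid's antibiotic. Save glycerol stocks.
3. Meanwhile, nick the seeds, soak overnight and germinate at 30°C until radicles reach about 1 cm.
4. Resuspend overnight cultures at OD600 0.8 in 10 mM MES (pH 5.6), 10 mM MgCl2 and 200 µM acetosyringone. Rest for three hours, mixing 1:1 with any partner.
5. Vacuum infiltrate 20 peeled sprouts per construct for five minutes, skipping the Silwet, and keep dark overnight. Or dilute to 0.4 and soak them, partly submerged, for 24 hours in darkness at 20 to 23°C. Floral dip densities can silence far fewer plants in long soaks.
6. Pot up and grow at 24°C.

Expect patchy white true leaves in two to three weeks. If soaking gives few, compare 0.2, 0.4 and 0.6, as wax gourd's optimum is uncertain. If none appear, try cotyledon injection.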